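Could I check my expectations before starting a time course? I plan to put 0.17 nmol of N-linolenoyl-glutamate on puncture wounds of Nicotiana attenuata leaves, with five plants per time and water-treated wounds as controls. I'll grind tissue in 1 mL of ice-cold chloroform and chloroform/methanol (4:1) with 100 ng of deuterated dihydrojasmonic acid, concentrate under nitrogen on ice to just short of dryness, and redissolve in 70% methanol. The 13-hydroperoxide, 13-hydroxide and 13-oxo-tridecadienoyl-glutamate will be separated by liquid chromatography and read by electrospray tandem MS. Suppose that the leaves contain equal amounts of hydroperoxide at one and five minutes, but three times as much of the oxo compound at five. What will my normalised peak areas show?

I'll start with the amounts. The dose is about 70 ng of conjugate, so products at a rough 1–10% yield would amount to 0.6–7 ng each. That should suit tandem MS, and neither they nor 100 ng of standard should strain solubility or detector range. The standard will differ from the products in recovery and ionisation, but those factors largely cancel when I follow one compound through such similar leaf extracts.

My main question is whether the hydroperoxide could break down to the oxo compound after harvest. Fragmentation in the electrospray source would give a signal at the hydroperoxide's retention time, so chromatography separates it from the real oxo peak. Breakdown during extraction or evaporation would add to that peak, though. With equal hydroperoxide at both times, it would add about the same amount to each, shrinking the rise.

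How much would that take? If the true oxo amounts are 1 and 3, I need a whole extra unit to pull the ratio down to 2. Even with five times more hydroperoxide than oxo compound at one minute, that requires 20% conversion to this one product. Cleavage is favoured by heat, metals and active enzymes, whereas cold chloroform/methanol should stop the enzymes within seconds of grinding, quickly compared with the four-minute interval, and the extract stays cold and never dries. At a rough 1–2% conversion, the ratio would still be 2.8–2.9. It would take a very large hydroperoxide excess to matter, and nothing here suggests one.

I therefore expect your normalised hydroperoxide areas to be about equal at one and five minutes, and the oxo area to be about three times higher at five. Water-treated wounds should show essentially none of these conjugates. The areas will track each compound over time, while molar comparisons between compounds would need response factors.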